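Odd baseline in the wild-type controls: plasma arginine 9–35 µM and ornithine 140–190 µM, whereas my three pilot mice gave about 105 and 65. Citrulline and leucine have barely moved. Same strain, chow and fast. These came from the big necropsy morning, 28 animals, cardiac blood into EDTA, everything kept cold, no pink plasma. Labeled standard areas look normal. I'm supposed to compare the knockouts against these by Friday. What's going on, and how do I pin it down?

This is almost certainly arginine converted to ornithine by arginase, most likely while whole blood waited during the long necropsy. The two still total roughly your pilot's 170 µM. A couple of hours on ice can be enough, even with EDTA and a clean draw. Liver arginase from a stray needle or opened abdomen could add to it and leaves no color. Standards added at extraction miss earlier losses.

1. Plot the ornithine to arginine ratio against time before spinning and freezing, or collection order. A trend implicates waiting, but samples convert unevenly, so scatter doesn't exclude it. High plasma ALT suggests a liver contribution, though normal ALT doesn't clear a sample.
2. Extract a few backups directly into cold methanol as they thaw, alongside pilot plasma. If arginine recovers, the loss happened during preparation, and you can rerun the set.
3. Add labeled arginine to suspect and pilot plasma, omitting the usual standards, and extract at 0 and 30 minutes at room temperature. Faster formation of labeled ornithine confirms excess arginase, but equal rates don't rule out conversion before spinning.

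If the backups are also low, the original values are unrecoverable, and no correction factor will restore them. For Friday, compare the unaffected amino acids and report arginine plus ornithine as an approximate sum. Don't compare either separately, or their ratio, even if the knockouts were handled alike, and don't substitute the pilot controls.

For real arginine values, bleed a few mice per genotype in alternating order before any dissection, spin each tube immediately, and extract or quick-freeze the plasma at once. The rate of loss isn't well established, so confirm the cause by holding half of each bleed on ice for your longest necropsy wait. Having the arginase inhibitor nor-NOHA in routine collection tubes adds protection, but leave it out of that test.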